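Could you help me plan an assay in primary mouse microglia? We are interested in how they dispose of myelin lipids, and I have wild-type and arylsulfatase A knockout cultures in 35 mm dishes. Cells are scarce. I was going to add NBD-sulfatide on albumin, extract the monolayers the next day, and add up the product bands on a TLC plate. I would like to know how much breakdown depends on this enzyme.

I would change both the carrier and the sample you collect.

First, try FuGENE HD. Its positive charge suits an anionic cargo, whether DNA or sulfatide. It can raise loading about three- to fourfold over albumin in astrocytoma cells. It loads microglia too, but the gain there is unknown, so spare a few dishes to compare both carriers for survival and label per milligram of protein. Confirm internalization under the microscope.

Redissolve 5 nmol of dry NBD-sulfatide with 1.5 µL methanol, stir in 1.5 µL FuGENE HD, and pipette this into one dish's medium. Wash after 6 hours at 37 °C, then refeed for 18 hours.

Second, collect that medium, because your monolayers will have released most of their labeled products. Bind its lipids to conditioned C18, rinse with 4 mM hydrochloric acid, and elute in 1:1 chloroform/methanol. Dry, redissolve, and run them with standards in 190:9:1 chloroform/methanol/acetic acid.

Score the bands separately. Even knockout microglia release labeled fatty acid, apparently through direct deacylation, so look for NBD-galactosylceramide before crediting arylsulfatase A.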